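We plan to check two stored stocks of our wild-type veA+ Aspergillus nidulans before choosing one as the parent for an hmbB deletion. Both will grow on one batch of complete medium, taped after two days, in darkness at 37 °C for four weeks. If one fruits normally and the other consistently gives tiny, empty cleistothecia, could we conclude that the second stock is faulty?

You are judging two candidates under a single condition, which can mislead when sound candidates need different conditions. In neuroscience, the rule for picking time points can decide whether recorded or simulated neurons show the clearer pattern. In your fungus, hmbB deletions look nearly barren on taped or ordinary unsealed plates, probably because they need intermediate oxygen restriction. On 40–45 mL of unsealed agar per 9 cm dish, they form some full-sized perimeter bodies, which fill over four to six weeks as viability drops.

But both your stocks are supposed to be wild type, which fruits whether sealed or not. A stock that fails under tape is therefore not behaving as wild type, and you could reject it. Tape the plates as planned, and keep a stock that gives cleistothecia of about 180–300 µm with at least 100,000 ascospores, roughly 30% of them viable.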